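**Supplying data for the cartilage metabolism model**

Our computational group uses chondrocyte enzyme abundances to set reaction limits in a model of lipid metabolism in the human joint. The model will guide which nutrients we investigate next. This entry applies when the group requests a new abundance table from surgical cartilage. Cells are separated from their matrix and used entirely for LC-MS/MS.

1. Immerse freshly cut cartilage in 0.1% paraformaldehyde for 2 hours at 4°C before it meets any enzyme. The model depends most on this step. Chondrocytes isolated alive can raise cholesterol synthesis enzymes severalfold, which would inflate the corresponding reaction limits.
2. Do not replace fixation with a rushed digest and translation blockers. Protein breakdown would persist, making short-lived enzymes look scarce.
3. Wash in PBS, then incubate at 37°C in 0.1% pronase for 1 hour and 0.1% type I collagenase overnight with agitation. The mild fixation leaves the matrix digestible, whereas 4% fixative might not.
4. Strain and wash the cells to remove debris and enzymes, then prepare them by SDS lysis and S-Trap digestion. Data-independent acquisition should still provide the modelers with close to 7,000 proteins.
5. Before releasing the first table, compare pilot portions fixed before and after isolation. The former should contain far less HMOX1, showing that the stress response was curbed.
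6. Label the abundances as estimates of the joint's state, because agreement with an undigested proteome has not been established and surface transporters may be cleaved.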